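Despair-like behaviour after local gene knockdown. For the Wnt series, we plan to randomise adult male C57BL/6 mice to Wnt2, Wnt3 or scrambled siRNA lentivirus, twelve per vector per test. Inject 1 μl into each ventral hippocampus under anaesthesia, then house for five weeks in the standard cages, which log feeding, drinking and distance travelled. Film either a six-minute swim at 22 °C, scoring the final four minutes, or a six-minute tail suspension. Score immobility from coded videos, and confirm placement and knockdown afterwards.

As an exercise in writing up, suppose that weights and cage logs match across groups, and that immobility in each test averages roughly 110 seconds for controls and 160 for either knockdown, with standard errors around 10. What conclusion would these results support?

Mice that simply move less would also score as more immobile, so I'd consider that first. However, a general motor deficit large enough to raise immobility by about 45% should show in five weeks of distance logs, and yours match, as do feeding and weight.

Of the handling steps, anaesthesia, injection and lentiviral exposure are shared with the scrambled group and followed by ample recovery. Water at 22 °C also chills mice, but similar weights make unequal cooling unlikely, and the effect recurs in a dry test. Suspension lets C57BL/6 mice climb their tails, so check the videos for climbers, but that cannot explain the swim result. Since each test uses separate animals, neither carries over into the other.

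Provided placement and knockdown are confirmed, you can conclude that knocking down either Wnt2 or Wnt3 in the ventral hippocampus increases despair-like behaviour, or passive coping, in adult male mice, without a detectable change in home-cage activity. The increase is about 50 seconds in both tests, with a rough 95% interval of 20–80 seconds. This supports a contribution from each gene to active coping under acute, inescapable stress.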